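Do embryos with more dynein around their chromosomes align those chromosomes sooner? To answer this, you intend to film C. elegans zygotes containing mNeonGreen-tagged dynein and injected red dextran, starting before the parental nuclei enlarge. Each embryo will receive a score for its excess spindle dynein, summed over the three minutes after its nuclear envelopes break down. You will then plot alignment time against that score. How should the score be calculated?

Most people would first divide green by red in the spindle, scaling each channel to its baseline. To see what this gives, start from the image. After correction, intensity is approximately concentration multiplied by a detection factor. Dividing by a baseline in the same channel cancels that factor. Call the resulting dynein enrichment E and the dextran enrichment D. The two-colour ratio is E/D, which equals E only when D is one.

In early C. elegans embryos, dextran concentrates in the spindle region after envelope breakdown, so D exceeds one. The apparent excess, E/D − 1, is therefore too small, and it vanishes if D reaches E. Dynein's enrichment here is under twofold, leaving little margin. Summing over time adds up the error.

The remedy is to obtain E from the green channel alone.

1. Remove background and correct for photobleaching, so that frames are comparable.
2. Before the nuclei enlarge, average the embryo's intensity in three circles of diameter 13.6 µm. Call this B.
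3. Measure mean spindle intensity, S(t), covering bright centrosomes, the spindle poles, with circles of diameter 4.09 µm.
4. Calculate E(t) = S(t)/B.
5. Sum [E(t) − 1] × Δt over your three minutes, where Δt is the frame interval.
6. Film embryos expressing free mNeonGreen, which disperses after breakdown. Find its highest spindle-to-cytoplasm ratio between 2 and 3.5 minutes after that event. Compare this separately with dynein's spindle-to-cytoplasm ratio at peak intensity, to see whether dynein exceeds a passive protein.

The algebra also sets the requirement for any injected reference. Its spindle-to-cytoplasm ratio must settle near one and agree with that of a free fluorescent protein in the same embryo. Polyethylene glycol is the first candidate to put through that test, since at least one version does not accumulate, although its equivalence to a passive protein is unsettled.

Plot alignment time against the score built from S(t)/B.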